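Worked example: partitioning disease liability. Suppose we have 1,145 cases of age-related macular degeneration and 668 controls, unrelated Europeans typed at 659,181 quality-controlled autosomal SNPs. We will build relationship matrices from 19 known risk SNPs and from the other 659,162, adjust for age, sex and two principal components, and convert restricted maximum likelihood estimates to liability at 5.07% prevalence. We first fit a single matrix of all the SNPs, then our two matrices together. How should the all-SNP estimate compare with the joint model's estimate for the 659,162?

This method was developed for traits such as height, where many small effects are spread across the genome. Macular degeneration departs from that pattern because CFH and ARMS2/HTRA1 have very large effects. A single matrix assigns every SNP the same expected variance, so it captures those loci imperfectly, depending on local linkage disequilibrium. Case oversampling can also bias REML downward. Both make exact additivity unlikely, but neither should remove the known loci's contribution from the all-SNP estimate.

Neighbours of the 19 SNPs remain in the large matrix and might carry their signal into the remainder. Indeed, the two large matrices are almost identical, so fitted separately they would give almost identical estimates. In the joint fit, however, the small matrix explains the shared signal far more economically, because its variance is concentrated on 19 predictors. It absorbs most of what their neighbours tag. What remains is mainly independent or imperfectly captured signal at those loci, so the remainder should not all be called new loci. Excluding flanking regions would measure that portion.

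I would expect the all-SNP estimate to exceed the joint estimate for the 659,162, by something like the known SNPs' contribution, roughly 10 to 25 percentage points of liability. It should be closer to the sum of the two joint components. With 1,813 people, each genome-wide estimate will have a standard error of roughly 15 points, so treat their magnitudes as approximate, although their errors will be strongly correlated.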